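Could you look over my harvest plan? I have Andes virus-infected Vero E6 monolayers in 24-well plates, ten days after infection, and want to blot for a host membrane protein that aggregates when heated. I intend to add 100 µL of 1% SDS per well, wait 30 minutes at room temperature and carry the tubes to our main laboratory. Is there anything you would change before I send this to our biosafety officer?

Replace the SDS with 0.5% NP-40 for 30 minutes, and validate it on infected monolayers. Expect hantavirus-infected cells to stay infectious in unheated 1% SDS, although it is the stronger denaturant and works well on free virus.

Treat your fullest wells, remove the detergent, culture the retained material for at least 7–9 days, and test the supernatant by immunostained plaque assay. Saline-treated infected cells and virus spiked into processed uninfected lysate must both yield growth. Any positive treated replicate means failure. Evidence for NP-40 is limited, so keep everything contained until validation and biosafety approval are complete.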